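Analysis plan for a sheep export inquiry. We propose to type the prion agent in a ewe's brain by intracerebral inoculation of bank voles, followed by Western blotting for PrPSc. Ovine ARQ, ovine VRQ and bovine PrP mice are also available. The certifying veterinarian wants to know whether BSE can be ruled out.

Ruling out BSE on a 21K vole blot could clear a true case, because sheep BSE gives both 19K and 21K in voles. We will give all three mouse lines one homogenate and multiply each fraction positive by a mean survival score (1.00 below 200 days, falling one sixth per 100-day band to 0.17). Experimental goat BSE leaves VRQ about 0.5 or more below both others. This is unproven for sheep, so we will first check our sheep references. We will exclude BSE only if the profile and individual blots both indicate scrapie.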